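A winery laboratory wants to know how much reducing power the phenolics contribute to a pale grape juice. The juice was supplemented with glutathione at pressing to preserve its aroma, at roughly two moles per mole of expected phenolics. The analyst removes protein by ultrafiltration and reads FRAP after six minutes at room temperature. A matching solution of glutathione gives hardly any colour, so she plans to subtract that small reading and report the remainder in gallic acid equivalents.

That subtraction could credit the phenolics with about double their real signal, or nearly five times for some phenol and thiol pairs.

To see why, let P and T be the blank-corrected absorbances of phenolics and thiol separately. Together they give M = P + T + X, where X is extra colour that requires both. Subtracting the control leaves P + X, and a tiny T does not imply a tiny X. Calculating X from one or two recycled electrons per thiol also tends to fall short.

Binding the thiol removes both T and X, leaving M = P. Therefore, add about 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. Mercury is highly toxic and must go into hazardous waste. Underdosing leaves free thiol and overdosing causes turbidity, both raising M. If the remaining glutathione is uncertain, vary the dose and use the clear plateau.

These factors come from a few pure compounds. Before reporting masked juice readings, confirm that mercury leaves the blank unchanged and brings a standard mixture within about 10% of its phenol alone.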